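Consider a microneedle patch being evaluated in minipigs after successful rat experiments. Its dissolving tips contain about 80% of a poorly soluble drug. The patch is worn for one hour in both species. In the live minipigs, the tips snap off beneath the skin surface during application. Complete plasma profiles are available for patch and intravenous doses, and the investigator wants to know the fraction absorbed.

Wear time becomes a concern when drug-rich tips must hydrate before leaving their backing. In living minipig skin that can take days, and earlier removal withdraws the dose. Here the tips separate on application in the live animal, so lifting the backing cannot withdraw them, however slowly they dissolve. The one-hour schedule can stand.

Calculate bioavailability in the ordinary way. Find the area under each plasma curve (AUC), then take F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Report the mean and the variation among animals.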